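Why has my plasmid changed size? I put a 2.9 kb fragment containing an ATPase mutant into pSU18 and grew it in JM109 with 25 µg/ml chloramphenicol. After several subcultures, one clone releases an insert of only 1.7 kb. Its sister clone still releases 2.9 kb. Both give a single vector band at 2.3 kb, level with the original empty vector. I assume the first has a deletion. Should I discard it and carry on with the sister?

The usual approach is to blame the insert and choose another clone, and its weakness is that it can overlook changes in the vector. With a burdensome gene in a pSU plasmid, routine chloramphenicol can select for host IS10 landing just ahead of cat. That leaves the insert at full length and adds 1.3 kb to the backbone, and it calls for restarting at about 10 µg/ml.

You have already sized the backbone, though. It is 2.3 kb in both clones, with no second band at 3.6 kb, and the whole change is a loss of 1.2 kb from one insert. Your reading is right: this is an ordinary deletion.

Discard that clone. Sequence the sister's entire insert and both junctions, since small inactivating changes will not show on a gel. If it is correct, freeze it now and start future cultures from that stock under your normal selection. Avoid serial subculture, which gives faster-growing deletion mutants time to take over, and repeat the same digest on each new prep.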